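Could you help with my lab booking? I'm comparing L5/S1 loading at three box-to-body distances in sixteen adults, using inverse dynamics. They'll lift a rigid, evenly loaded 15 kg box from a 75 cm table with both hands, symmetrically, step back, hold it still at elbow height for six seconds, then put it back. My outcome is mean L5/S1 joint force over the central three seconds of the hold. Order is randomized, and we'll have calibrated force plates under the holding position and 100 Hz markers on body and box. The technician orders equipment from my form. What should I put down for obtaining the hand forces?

What you need depends on whether the hands do anything during your analysis window that the box's weight can't tell you. At lift-off and set-down they do, because the box accelerates and shares its load with the table. In the middle three seconds of a still hold, though, average acceleration is essentially zero, so the hands together support 15 kg times gravity, or about 147 N. Your box markers will locate that load.

Unequal sharing between the hands would matter for shoulder loading or an asymmetric task. With an evenly loaded box held symmetrically, half each is a sound assumption. Participants may also squeeze the sides, which weight alone won't reveal, but those forces oppose each other along the same line and cancel in the net load at L5/S1. Instrumented handles would therefore measure something your calculation doesn't need. The force plates already give you an independent route to the same joint, working upward from the feet.

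The shortest distance could introduce another load path if someone rests the box against their abdomen or thighs. Some weight would then bypass the hands, so that position needs to leave a visible gap.

The meaning of joint force also affects your comparison. The net force from inverse dynamics is essentially upper-body weight plus box weight, and its magnitude will barely change with distance. What increases is the moment, and with it the extensor muscle force and spinal compression. If you intend compression, your model must include that muscle contribution, but this has no bearing on the equipment order.

On the form, I would write: "No hand-force instrumentation required. Hand forces calculated from box mass, 73.6 N downward on each hand, located using the markers." Keep the box clear of the body, and make sure your outcome is muscle-inclusive compression or the net moment. I'm very confident that the plates and cameras you already have are sufficient for this hold.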